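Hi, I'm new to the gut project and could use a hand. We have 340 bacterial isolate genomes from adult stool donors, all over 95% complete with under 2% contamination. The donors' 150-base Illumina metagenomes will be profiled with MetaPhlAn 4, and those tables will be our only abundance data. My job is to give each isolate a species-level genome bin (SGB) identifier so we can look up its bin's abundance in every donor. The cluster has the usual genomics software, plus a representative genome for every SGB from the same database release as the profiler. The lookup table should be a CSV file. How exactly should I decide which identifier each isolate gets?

It helps to start with what a row in the abundance table means. MetaPhlAn maps reads to selected marker genes and reports their coverage as a relative abundance under an SGB label. The identifier you need is therefore the row where your isolate's reads would be counted.

The familiar way to name a genome is to find its closest representative and accept a match above about 95% average nucleotide identity. That measures whole-genome similarity, which usually agrees with marker detection but can differ. An isolate near a boundary may be closest to one representative while carrying a neighboring bin's markers. MetaPhlAn also reports some closely related bins together under a label ending in "_group". A taxonomically sensible identifier could then point to the wrong row, or to none.

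You can avoid that translation by cutting each assembly into reads and letting the profiler name it. These reads lack sequencing errors, but that hardly matters for identifying which markers are present. Your genomes are complete enough that a few missing markers should not prevent detection, and under 2% contamination is unlikely to supply a convincing rival set. Profiling 340 small read sets is also modest work for a cluster.

Tile each genome into 150-base reads, starting every 15 bases, and run MetaPhlAn with the donors' exact version, database and settings. Assign the top t__ label verbatim, including any "_group" suffix, if it holds at least 90% of classified abundance, a practical cutoff. Mark the rest unresolved. Write isolate, label, percentage and status to the CSV. I am confident this finds the appropriate row for nearly all assigned isolates.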